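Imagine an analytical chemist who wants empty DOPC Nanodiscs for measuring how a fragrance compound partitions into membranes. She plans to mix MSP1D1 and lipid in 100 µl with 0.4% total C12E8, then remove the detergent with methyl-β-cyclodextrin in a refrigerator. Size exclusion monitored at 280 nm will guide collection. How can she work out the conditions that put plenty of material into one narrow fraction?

The usual approach is to choose any temperature above the lipid's phase transition, but that ensures only a fluid lipid. It does not ensure good assembly.

Start instead from how the trace arises. Absorbance at 280 nm mainly follows scaffold protein, and elution volume follows particle size. Disc peak area therefore reflects yield, while extra width reflects a spread of sizes. A rich, narrow fraction requires a tall, sharp peak.

When cyclodextrin removes C12E8, cool DOPC mixtures form fewer, less uniform discs, giving a lower, broader, earlier peak. Both of her requirements therefore favour warmth. At 30 °C the yield levels off in about 10 minutes, which sets the incubation time.

The dose follows from the detergent: 18.6 × 0.4 = 7.44 mM, or 0.744 µmol in 100 µl. An equimolar addition is 7.4 µl of 100 mM cyclodextrin.

She should thus combine 33 DOPC per MSP1D1, prewarm for 5 minutes at 30 °C, mix in that dose immediately on addition, and keep the tube warm for 10 minutes before clarifying it and collecting the peak at 4 °C.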